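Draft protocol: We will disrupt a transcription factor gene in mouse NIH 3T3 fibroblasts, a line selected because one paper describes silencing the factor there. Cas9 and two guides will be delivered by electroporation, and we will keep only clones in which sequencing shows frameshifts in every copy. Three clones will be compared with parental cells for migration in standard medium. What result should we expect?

Comments: Incomplete editing is the usual concern, but sequencing every copy takes care of it.

The weaker point is that one report stands in for a measurement of expression. Published validation can look sound with almost no target present, since relative qPCR rescales any control to one and antibodies may bind other proteins. Sequencing won't help, because a silent gene can be edited too. If this factor is silent, expect either no change or differences due to clonal variation and off-target cuts. You might then dismiss the factor, or assign it a false role.

For your fibroblasts this is only a suspicion. It does happen in human A549 cells, where KLF8 has a published knockdown although its baseline mRNA is nearly absent. Settle the matter before ordering guides:

1. Collect untreated NIH 3T3 controls from several RNA-seq studies unrelated to this factor.
2. Divide its value by the protein-coding total and multiply by a million. Values consistently below one suggest no expression, provided that modest genes such as Tbp are well detected.
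3. Run intron-spanning qPCR on your stock, with positive, no-reverse-transcriptase and no-template controls. Be wary of a Ct in the mid-thirties, or about five or more cycles behind Tbp.
4. Begin editing only if expression is clear. Otherwise, move to a line that passes these checks.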